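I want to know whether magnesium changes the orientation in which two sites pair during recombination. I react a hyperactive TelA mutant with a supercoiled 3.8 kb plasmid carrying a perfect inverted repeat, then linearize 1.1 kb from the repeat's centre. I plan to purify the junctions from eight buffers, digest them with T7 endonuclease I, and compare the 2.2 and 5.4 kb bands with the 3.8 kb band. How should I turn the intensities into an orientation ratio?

Junctions made by hyperactive TelA at a perfect inverted repeat come out of a T7 endonuclease I digest mostly as single arms, as though all four strands were cut. Your strongest bands will probably be 1.1 and 2.7 kb. Both orientations give those same arms, so your ratio would rest on minor products that may not represent the whole population.

Establish whether orientation is readable before running eight buffers.

1. Digest one purified junction sample, keeping 1.1 kb on the gel. Even 3 units for 10 minutes at 30 °C can give mainly arms.
2. Run undigested junction to exclude carried-over telomere resolution products, and digested linear substrate to exclude cutting of the site itself.
3. Try less nuclease and a time course, looking for 2.2, 3.8 and 5.4 kb.
4. If those bands are clear, calculate the like-arm share of their signal as (I₂.₂ + I₅.₄)/(I₂.₂ + I₃.₈ + I₅.₄). Trust it only if it holds steady across digests.

The evidence for arm dominance is qualitative, and gentler digestion may or may not help. An asymmetric centre is no dependable remedy either. If you get only arms, report orientation as undetermined.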